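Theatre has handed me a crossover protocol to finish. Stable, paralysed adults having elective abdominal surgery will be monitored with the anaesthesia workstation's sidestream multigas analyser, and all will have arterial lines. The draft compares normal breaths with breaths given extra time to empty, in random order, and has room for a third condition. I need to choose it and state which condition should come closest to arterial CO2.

Normal breaths should fall about 6 mm Hg short, and longer emptying will probably recover only some of that. I could mistake the remainder for irreducible dead space, but an inspiratory hold should remove it too. It lets alveolar gas mix and approach venous PCO2, and the long exhalation then gives our sidestream analyser time to respond.

My third condition is therefore a 10-second end-inspiratory hold followed by a 4-second expiration, set with 10 breaths per minute at 1:2 and the same oxygen. Only the first exhalation counts, provided it is passive and reaches a plateau. I'll restore baseline ventilation between conditions to limit carryover.

I predict that this will have the smallest bias, overshooting by 1–2 mm Hg with an SD near 3. I won't promise less scatter, which is a benefit expected in ARDS. In routine anaesthesia, simply adding 5–6 may do as well.

Since the evidence is slight, I'll sample blood before each condition and report mean difference ±1.96 SD, adjusted for repeated measures.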